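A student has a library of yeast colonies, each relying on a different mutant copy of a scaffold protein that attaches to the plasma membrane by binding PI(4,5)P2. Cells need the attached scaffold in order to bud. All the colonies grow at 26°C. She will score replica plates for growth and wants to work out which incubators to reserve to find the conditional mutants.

Start from what a plate records. In a simple model, a colony grows when the amount of bound scaffold, B, exceeds a threshold:

B = N × L / (K + L).

Here N is the amount of folded protein, L is the available lipid, and K is the dissociation constant.

Warming a mutant may lower N or raise K. If L stayed fixed, B would fall steadily, and the hottest plate would catch every conditional allele.

However, heat also raises PI(4,5)P2. For a weakened pocket, where K greatly exceeds L, B is roughly NL/K. Wherever L rises proportionally faster than N/K falls, B climbs. It can thus drop below the threshold at 35°C and cross back by 37°C. Growth at both ends therefore guarantees nothing between them.

Because retesting reaches only the colonies she keeps, the middle temperature must be in her first pass. She should replicate to 26, 35, and 37°C, wait two days, and pick colonies that grow cool but fail at either warm setting.

This mechanism is plausible but unproven, and it does not locate the dip. Repeated spotting beside wild type at 26, 30, 35, and 37°C will show where each allele is weakest.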